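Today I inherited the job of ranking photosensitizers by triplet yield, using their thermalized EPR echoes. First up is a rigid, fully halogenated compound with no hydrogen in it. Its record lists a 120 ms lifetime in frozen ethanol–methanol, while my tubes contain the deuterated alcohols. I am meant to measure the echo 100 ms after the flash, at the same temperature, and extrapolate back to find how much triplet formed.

My extrapolation depends on a lifetime from a different glass. Solvent and molecular decay rates add, so deuteration could remove 1 or 2 s⁻¹ from my total of about 8 s⁻¹, even with a hydrogen-free sensitizer. Using 120 ms would then inflate the yield. I will allow for roughly a third longer, 160 ms, though that is a poorly tested estimate. With flashes 2 s apart, I will follow the echo for a full second, fit the slow tail after polarization has relaxed, and extrapolate with that measured lifetime.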